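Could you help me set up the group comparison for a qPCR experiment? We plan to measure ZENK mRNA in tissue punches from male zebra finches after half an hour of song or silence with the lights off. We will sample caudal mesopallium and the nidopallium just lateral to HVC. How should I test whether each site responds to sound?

Record every bird with an infrared camera, because a punch cannot tell you why its ZENK rose. Finches can hop in response to song even without light, and hopping raises ZENK lateral to HVC, so pooling all listeners could make that site look auditory.

Score the footage before running the plates, holding both groups to the same definition of stillness. Calculate expression in awake, still listeners relative to awake, still controls, and report movers separately. Allow spare birds for this. Accept a site as sound-responsive when the increase holds among the still birds.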